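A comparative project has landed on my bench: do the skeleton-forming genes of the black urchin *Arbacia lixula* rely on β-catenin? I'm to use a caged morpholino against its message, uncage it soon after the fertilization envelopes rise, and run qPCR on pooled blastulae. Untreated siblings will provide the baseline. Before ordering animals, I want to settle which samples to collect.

Each reading will pool transcripts from embryos that could translate β-catenin until the block took hold. In *Paracentrotus*, release shortly after fertilization leaves skeletogenic transcripts near baseline, even with most embryos animalized, yet blocking beforehand eliminates them. That isn't established for *Arbacia*, so I'll compare both timings myself.

An unchanged reading after uncaging will settle nothing. Independence would require normal levels and in situ patterns under an early block that removes *tbr* and *foxA*. I'm adding unfertilized eggs injected with plain morpholino and basing my calls on them.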